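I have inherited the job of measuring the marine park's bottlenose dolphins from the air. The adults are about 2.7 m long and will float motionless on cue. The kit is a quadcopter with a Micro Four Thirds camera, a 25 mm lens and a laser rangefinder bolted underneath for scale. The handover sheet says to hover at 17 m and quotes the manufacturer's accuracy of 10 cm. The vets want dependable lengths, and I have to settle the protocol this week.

That 10 cm comes from a datasheet, whereas my laser will be rocking above water. With tilt and false returns, 35 cm is plausible. Length scales directly with height, so at 17 m I would carry about 2% error, or over 5 cm per measurement. For a straight animal, that should swamp marking and posture.

I'll therefore plan on 45 m, expecting two to three times the precision and much the same average. Those expectations have a narrow basis, so I need my own calibration.

I'll float a measured pole and make independent hovers from 17 to 50 m, with the lens calibrated, tilt corrected and log spikes smoothed. At each height H, I'll calculate the mean relative error and its standard deviation, CV. Repeated marking gives me k, my error in pixels. Fitting CV² = (s/H)² + (kpH/(fL))² + c² then gives the real height error s and the floor c, with pixel pitch p, focal length f and length L in metres.

My working height will be near √(Lfs/(kp)), inside the permitted and tested range. A second outing will check bias, scatter and landmark visibility.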